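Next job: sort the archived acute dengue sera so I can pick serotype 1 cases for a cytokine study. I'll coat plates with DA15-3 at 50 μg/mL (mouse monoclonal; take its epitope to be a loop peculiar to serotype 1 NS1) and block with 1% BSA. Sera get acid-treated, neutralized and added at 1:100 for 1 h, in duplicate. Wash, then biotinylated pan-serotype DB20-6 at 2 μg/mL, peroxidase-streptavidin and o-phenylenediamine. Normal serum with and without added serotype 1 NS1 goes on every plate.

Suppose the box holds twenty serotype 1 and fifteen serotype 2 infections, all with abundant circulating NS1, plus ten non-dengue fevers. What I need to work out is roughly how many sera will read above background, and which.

A sandwich signal requires NS1 to bind both antibodies, so the more selective one determines the serotype specificity. Serotype 2 NS1 is related to serotype 1 and would be recognized by DB20-6, raising the possibility of misclassification. However, it must first be retained by DA15-3, whose target loop it lacks. Even abundant serotype 2 NS1 should wash away from a blocked plate, and nonspecific sticking at 1:100 is unlikely to approach the signal from true capture.

Dilution or masking by patient antibodies could conceal weak serotype 1 samples. Here, though, NS1 is abundant and acid treatment releases it from immune complexes, so substantial losses are unlikely. The spiked normal serum checks that detection works in serum on each plate.

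About twenty of the 45 sera should therefore read above background, namely the serotype 1 infections. The fifteen serotype 2 sera and ten non-dengue sera should resemble unspiked normal serum. The positives can be selected for the cytokine study as planned, using untreated aliquots for the cytokine measurements.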